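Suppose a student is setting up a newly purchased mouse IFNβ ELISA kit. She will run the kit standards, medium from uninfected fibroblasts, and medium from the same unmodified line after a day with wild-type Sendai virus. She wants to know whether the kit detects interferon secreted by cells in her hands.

**When can Sendai virus and an interferon reading alone mislead?**
They mislead when normal secretion by a knockout is taken to mean that RIG-I signalling does not use the missing protein. TRAF6-deficient mouse fibroblasts pass that test despite having real defects.

**Is the student drawing that kind of inference?**
No. Her cells are unmodified, and the infection merely supplies a positive sample for the kit.

**How should she proceed?**
She should run the plate as planned, and accept the kit if the standards behave and the infected medium reads clearly above the uninfected medium.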